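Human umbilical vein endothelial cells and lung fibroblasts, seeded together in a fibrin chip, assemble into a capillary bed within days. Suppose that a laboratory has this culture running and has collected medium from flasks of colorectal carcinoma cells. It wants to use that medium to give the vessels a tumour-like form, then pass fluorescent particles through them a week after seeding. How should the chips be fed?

Use about one-third tumour-conditioned medium, beginning 48 hours after seeding. For 3 mL, combine 1 mL of conditioned medium with 2 mL of fresh endothelial medium whose retained supplements are at 1.5 times normal strength.

Equal parts may seem natural, but conditioned vessels keep sprouting and widening. At one-half or more, their shapes become extreme and perfusion becomes unreliable. Tumour-associated markers such as integrin αvβ3 continue to rise at unusable doses, so select the fraction by whether 70 kDa dextran crosses the network on day seven.

Give complete medium for the first 24 hours, then omit supplemental VEGF and FGF from all chips, including controls. This is the schedule on which one-third is known to work. Because some laboratories obtain perfusable unconditioned networks with continued supplementation, pilot both schedules, each with and without conditioned medium.

The dose limit rests on qualitative evidence from one tumour line. Check each new preparation at and below one-third, alongside a matched cell-free medium control, and keep a fraction that yields tortuous vessels with dependable flow.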